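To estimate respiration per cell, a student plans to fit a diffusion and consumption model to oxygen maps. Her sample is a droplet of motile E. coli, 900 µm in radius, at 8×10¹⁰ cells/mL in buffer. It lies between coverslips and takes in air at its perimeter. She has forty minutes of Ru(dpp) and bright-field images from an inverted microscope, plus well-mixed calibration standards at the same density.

**1. What would distort a fit to the whole map?**

Anoxic central cells stop swimming, sink and dim the dye from below. This mimics oxygen, tending to lower the fitted respiration.

**2. Will her standards correct this?**

They will not do so reliably, because mixed suspensions lack the settled layer.

**3. What should she fit?**

She should outline the core in every bright-field frame, confirm immotility, and mask it as inferred anoxic. She should then convert and fit only the motile shell, checking that oxygen approaches zero at its inner boundary.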